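Under the electron microscope, a purified and dialysed fraction of single ribosomes from Lactococcus can be crowded with pairs. Probably some ribosomes carry a pairing protein that catches a free partner after the separation is over.

Cloners meet something similar when they cool a reaction to digest leftover DNA primers. The polymerase Dpo4 still works at the lower temperature, and extends primers that stick together into duplexes that the digestion can't remove. In both cases, ingredients left together evidently go on changing after the step of interest.

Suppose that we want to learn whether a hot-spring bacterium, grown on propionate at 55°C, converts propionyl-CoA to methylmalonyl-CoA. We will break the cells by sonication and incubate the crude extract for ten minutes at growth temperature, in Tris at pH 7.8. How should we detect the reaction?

Our product must also wait in a mixture that can alter it, and such waiting trades the first form for later ones. Methylmalonyl-CoA corresponds to the single ribosome or free primer, although its fate is different: hot extract can hydrolyse it faster than it accumulates, with no further metabolism. Ordinary chromatography at 260 nm sees only the CoA portion and misses the released acid, so a working enzyme could seem absent.

The cloner can remove the polymerase, but we need our extract. We should therefore look first for the product's own free acid, methylmalonate. Supply 1 mM propionyl-CoA, 40 mM [¹³C]bicarbonate and 5 mM each of ATP, MgCl₂ and dithioerythritol. Stop samples at 0, 5 and 10 minutes, dry them under nitrogen, and derivatise with MTBSTFA for gas chromatography–mass spectrometry. Look for [¹³C]methylmalonate that rises with time and requires both ATP and propionyl-CoA.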